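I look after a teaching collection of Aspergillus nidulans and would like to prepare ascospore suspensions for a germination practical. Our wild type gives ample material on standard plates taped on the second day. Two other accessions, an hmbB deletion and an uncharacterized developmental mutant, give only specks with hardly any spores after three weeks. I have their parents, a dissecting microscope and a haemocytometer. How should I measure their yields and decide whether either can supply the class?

Change the plates before rejecting either strain. The hmbB deletion apparently needs intermediate oxygen restriction, and taped or ordinary unsealed plates can understate its yield several hundredfold. Wild type fruits regardless, so it cannot expose this.

1. Pour deep plates with 40–45 mL per 9 cm dish, and keep them lidded but unsealed throughout. This matters most. Use complete medium, plus minimal medium if you can.
2. Add taped plates and ordinary-depth unsealed plates. Put every strain through all three conditions, because your unknown may have different needs. For instance, hmbA deletions need sealing for normally distributed cleistothecia and remain nearly barren even then.
3. Inoculate mutants and veA-matched parents so that colonies keep free edges. Incubate at 37 °C in total darkness, outside airtight boxes.
4. Reserve separate plates for weeks two, four and six, and watch for drying.
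5. Search the colony perimeter, where the deletion makes its few normal-sized bodies. Score large and miniature classes separately, noting how common each is.
6. Clean, measure and individually crush at least ten bodies, then count their ascospores. Take care to exclude the reddish granules found in defective ones.
7. Plate at least 100,000 mutant spores, pooling as needed. Percentage viability is 100 × colonies / ascospores plated.
8. Confirm that wild type gives bodies of about 180–300 µm with 100,000 to a million spores, roughly 30% viable. Record agar volume, closure, age and sampling position with every result.

For the deletion, plan on about 1,000 spores per large body at two weeks, 10,000 at four and 100,000 at six. Viability meanwhile drops from around 1% to under 0.1% and then to nothing. Four weeks is a fair compromise for judging yield, but students would see very few spores germinate at any age.

These expectations rest on little evidence, and the oxygen explanation is an inference. Your comparison plates will show whether the volume suits your dishes.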